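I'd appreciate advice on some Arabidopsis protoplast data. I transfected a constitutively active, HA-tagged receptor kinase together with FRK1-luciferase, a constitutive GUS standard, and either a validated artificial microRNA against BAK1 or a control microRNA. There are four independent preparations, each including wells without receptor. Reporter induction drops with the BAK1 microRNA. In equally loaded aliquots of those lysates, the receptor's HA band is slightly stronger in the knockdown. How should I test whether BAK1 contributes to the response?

Use a standard paired comparison of normalised reporter induction. Co-receptor knockdown can mislead when it also depletes the receptor, since fewer receptor molecules could produce less output by themselves. Your knockdown lysates contain slightly more receptor, which excludes that explanation.

First subtract the assay blanks and divide luciferase by GUS for each well. Average technical replicates. For each microRNA, divide the value with receptor by the value without it to obtain fold induction.

Next, within each preparation, calculate d = log₂(knockdown induction / control induction). Test the four d values against zero with a two-sided t-test. Their 95% confidence interval is the mean ± 3.18 × SD/2. Raise 2 to the mean and to each limit to express the remaining induction as a fraction of control.

Show all four pairs with the HA blot and knockdown validation. An interval below one supports a contribution of BAK1 to this receptor's signalling in protoplasts, although it does not identify which kinase phosphorylates which.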